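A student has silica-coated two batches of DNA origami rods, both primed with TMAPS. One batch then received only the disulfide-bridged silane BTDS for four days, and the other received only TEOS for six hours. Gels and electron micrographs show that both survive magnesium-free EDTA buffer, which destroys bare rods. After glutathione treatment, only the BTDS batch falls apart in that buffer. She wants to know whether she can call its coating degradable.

A rod survives chelation while a connected network supports it, and glutathione cuts only that network's disulfides. When TEOS shares a reaction with slower BTDS, even a minority can build uncleavable support, so degradability calls for BTDS alone, with more precursor and time.

Her BTDS batch contained no TEOS, so that competition cannot arise. Survival before reduction shows protection, and collapse afterward shows its removal. She can report a degradable coating. Since results vary between laboratories, she should check future batches the same way.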